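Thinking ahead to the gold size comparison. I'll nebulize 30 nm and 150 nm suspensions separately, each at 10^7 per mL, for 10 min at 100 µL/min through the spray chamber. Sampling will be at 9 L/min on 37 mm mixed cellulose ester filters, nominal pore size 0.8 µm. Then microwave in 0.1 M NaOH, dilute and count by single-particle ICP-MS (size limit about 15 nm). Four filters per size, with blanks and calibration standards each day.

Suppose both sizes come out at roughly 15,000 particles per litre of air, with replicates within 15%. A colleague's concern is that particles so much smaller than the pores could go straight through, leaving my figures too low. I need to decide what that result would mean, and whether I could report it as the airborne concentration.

Let's start with the particle budget. We nebulize 1 mL, containing 10^7 particles, and sample 90 L of air. Perfect delivery would give about 111,000 per litre, so 15,000 is about 13.5% of the input. That is plausible for a spray chamber at this flow, since most of the liquid goes to the drain.

Could the filter explain the shortfall instead? If it sieved air, we would be in trouble. But mixed cellulose ester is a tortuous mesh, roughly 150 µm thick, and its pore rating doesn't set an aerosol cutoff. At our face velocity, roughly 18 cm/s, 30 nm particles diffuse readily onto the mesh, while 150 nm particles are caught by diffusion and interception. We would need penetration of around 15% to rival the replicate scatter, and for this type of membrane we expect roughly 1% or less. Capture also depends on size, so substantial leakage would probably separate the two results. Their agreement is supporting evidence, although the capture physics is the stronger argument.

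Next, could we lose particles after collection? Dissolving the membrane releases embedded particles, dilute NaOH doesn't appreciably dissolve gold, and both sizes clear the detection limit, with 30 nm giving eight times the threshold mass. Aggregation would lower the count, but it is slow at these concentrations and would show up as larger events. A spiked filter would put a number on recovery, and we have no particular reason to expect it to be poor.

So we read the result as similar delivery of both sizes, and yes, we can report about 15,000 gold particles per litre, or 1.5 × 10^7 per cubic metre, at the sampling point, averaged over the ten minutes. No correction for passage through the pores is warranted.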